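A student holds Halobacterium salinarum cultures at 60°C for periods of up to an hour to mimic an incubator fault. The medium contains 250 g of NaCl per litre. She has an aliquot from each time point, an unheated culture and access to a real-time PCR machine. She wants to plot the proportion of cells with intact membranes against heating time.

These cells sit in roughly 4.3 M salt and wear a protein S-layer, and both matter when using propidium monoazide (PMA) to silence dead-cell DNA.

**1. Why can she not add PMA directly?**

Salt weakens the dye, and the S-layer seems to restrict entry, so even complete killing can look like a few percent survival. Diluting with water risks bursting the survivors. With sucrose for support, however, they tolerate 2 M NaCl and disaggregation of the S-layer by EDTA while still excluding dye.

**2. What should she do at the bench?**

She pellets each sample and gently resuspends it in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. She adds 5 µl of 0.5 M EDTA in that buffer and waits ten minutes. Unheated rods should become spheres, and she adds more EDTA if they persist. Heat-killed cells are already round, so they cannot guide this step.

She divides each sample equally, adds 50 µM PMA to one portion, and leaves both in darkness for ten minutes with occasional shaking. Both then spend 40 minutes in a 24-well plate, gently shaken on ice, 0.5 cm from 470 nm LEDs in a foil-lined box. She vortexes 5 µl in 45 µl water for one minute and uses 1 µl per 10 µl qPCR.

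Her target must be about 580 bp. EDTA and length together give over ten cycles of suppression, which falls to around six without EDTA or three at 100 bp.

**3. How does she obtain a trustworthy curve?**

She calculates ΔCt = Ct(PMA) − Ct(no PMA) and plots 2^−(ΔCt − unheated ΔCt). Unheated cells should give nearly zero ΔCt, and cells killed at 70°C for ten minutes at least ten. She calibrates with mixtures spanning 0 to 100% killed cells and reports modest losses as ranges. Because stressed survivors may tolerate EDTA poorly, she cross-checks untreated aliquots by plating and live/dead microscopy.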